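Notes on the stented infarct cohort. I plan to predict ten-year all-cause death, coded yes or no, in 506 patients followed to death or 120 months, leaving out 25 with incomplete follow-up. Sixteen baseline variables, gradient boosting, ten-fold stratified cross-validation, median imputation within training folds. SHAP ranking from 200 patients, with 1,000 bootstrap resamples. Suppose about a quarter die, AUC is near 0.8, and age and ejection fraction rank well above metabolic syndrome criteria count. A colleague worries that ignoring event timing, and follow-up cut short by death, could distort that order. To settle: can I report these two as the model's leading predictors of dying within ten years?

A classifier trained on ten-year status estimates the probability of dying by 120 months, and SHAP divides each prediction among the baseline variables. What this requires is a correct label for each patient. All 506 have one, because each either died within the window or was known to be alive at its end.

Could follow-up cut short by death distort the order? It would if death hid the outcome, as it can when the endpoint is reinfarction. Here death from any cause is the outcome, so there is no competing event. Ignoring timing does make a death at one month count the same as one at nine years. A survival model might therefore give more weight to predictors of early death, but both patients did die within ten years, which is the question being asked. The only unknown outcomes belong to the 25 excluded patients, under 5% of the original 531, who are unlikely to overturn a wide gap.

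Roughly 125 deaths and a cross-validated AUC near 0.8 are enough to support a broad separation in importance, and it makes clinical sense for age and ventricular function to lead after an infarct.

So yes, I can report age and ejection fraction as the model's leading predictors of ten-year all-cause death, well ahead of metabolic syndrome criteria count. I will give their mean absolute SHAP values with bootstrap intervals, alongside the AUC and the number excluded.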